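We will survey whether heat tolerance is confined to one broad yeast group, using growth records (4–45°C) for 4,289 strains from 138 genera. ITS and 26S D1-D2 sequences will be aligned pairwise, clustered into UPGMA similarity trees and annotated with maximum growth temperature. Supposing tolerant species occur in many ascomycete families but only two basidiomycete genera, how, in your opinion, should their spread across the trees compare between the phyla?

UPGMA joins sequences in order of average similarity, so it approximates ancestry when lineages change at similar rates. The D1-D2 region is conserved enough to compare across yeasts, while the faster-changing ITS separates close species. Together they should generally place close relatives side by side, with D1-D2 giving the clearer division between the phyla. Growth temperature plays no part in building the trees, so any grouping of tolerant strains reflects their sequence similarity.

Unequal evolutionary rates and poor ITS alignment between distant genera could misplace some deep branches. To change this survey's answer, however, those errors would have to gather tolerant species from many families into one cluster, away from their own heat-sensitive relatives. That is implausible, because close relationships are what these markers recover best. Uncertain branching order would matter for counting how often tolerance evolved, but the trees are adequate for showing how widely it occurs.

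Tolerant ascomycetes should therefore be scattered across many separate clusters, interspersed with species that have lower maximum growth temperatures. Tolerant basidiomycetes should occupy about two small patches corresponding to the two genera, leaving most of that phylum's branches without tolerant members. The ITS and D1-D2 trees should agree on this contrast even where their deeper branches differ. Among the strains surveyed, heat tolerance would not be confined to one broad group: it would be widespread in ascomycetes and narrowly distributed in basidiomycetes.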